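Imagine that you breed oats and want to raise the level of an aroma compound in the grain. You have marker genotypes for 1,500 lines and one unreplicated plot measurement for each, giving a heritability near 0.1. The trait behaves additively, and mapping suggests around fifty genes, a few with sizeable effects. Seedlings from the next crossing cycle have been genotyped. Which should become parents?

Most of you would fit GBLUP and stop, reasoning that weak, additive data leave nothing for machine learning to find. But GBLUP expects equally little from every marker, whereas a tuned random forest can home in on those few sizeable genes. At about fifty QTL it can come out modestly ahead, and your small training set and low heritability work in its favour.

What takes that lead away? More genes do. The forest gets worse as they accumulate, while GBLUP stays about where it was.

So simulate your oats with nested sets of 50, 100 and 5,000 QTL, varying training size and heritability too. Tune on a spare replicate. Run both models on the same twenty fresh replicates, predict the next cycle, and correlate with true breeding values. Report paired differences with standard errors, and regress truth on prediction to detect compression. Trust the scenario that resembles your mapping results.

You need this check because the thresholds come from one livestock simulation design, and oats have different linkage disequilibrium.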